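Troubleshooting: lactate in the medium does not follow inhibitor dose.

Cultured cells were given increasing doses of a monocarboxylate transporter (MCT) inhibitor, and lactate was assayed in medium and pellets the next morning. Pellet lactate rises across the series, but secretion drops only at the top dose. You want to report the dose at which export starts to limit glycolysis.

Likely causes: Accumulated lactate drives more efflux through the remaining transporters, which can hide substantial inhibition. The top dose may simply acidify the cells. Near intracellular pH (pHi) 7.2, a 0.1-unit fall can remove a fifth of glycolytic flux.

What to do:

1. Measure pHi at each dose with calibrated cSNARF1.
2. Measure permeability, P. Load cells with 30 mM lactate for five minutes, then remove it rapidly, with drug present throughout. Multiply the initial rate of pHi rise by separately measured intrinsic buffering capacity, and divide by [H⁺]in[lactate]in. Loaded lactate is 30 mM × 10^(pHi − loading pH).
3. Follow secretion for about 16 hours in strongly buffered medium, and plot the slopes after any lag against P, both relative to vehicle.

A flat plot indicates compensation. A proportional decline at constant pHi supports export limitation.

Findings vary, so check each line. Pancreatic cancer cells can compensate well, whereas breast cancer and osteosarcoma output may stay low. Test added L-lactate too, since it slows glycolysis in mouse T cells.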